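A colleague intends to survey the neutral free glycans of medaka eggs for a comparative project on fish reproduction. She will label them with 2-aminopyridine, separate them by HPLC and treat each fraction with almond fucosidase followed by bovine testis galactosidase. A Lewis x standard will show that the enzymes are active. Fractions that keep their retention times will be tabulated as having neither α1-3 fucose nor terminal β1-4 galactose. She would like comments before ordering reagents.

The digests suit ordinary antennae, but the scoring rule needs changing. In zebrafish eggs, free glycans believed to end in Galβ1-4Gal can survive both enzymes. That observation is qualitative, and whether it carries over to medaka is unknown. Her Lewis x standard cannot settle the matter, because it has no cap.

She should first obtain LC-MS compositions and flag any fraction with more hexoses than the core plus one galactose per antenna. Mass alone won't identify those extra sugars, so they are only candidate caps.

Next, she should test both enzymes on an authentic capped, fucosylated glycan, or on a flagged fraction if none is available. She can run her normal dose and an exploratory tenfold dose beside Lewis x and Galβ1-4GlcNAc controls. MS must show cleavage of the capped antenna itself, since an uncapped neighbor could produce a shift.

I recommend going ahead, with unmoved flagged fractions tabulated as "resistant, unresolved". She should call either residue absent from them only after a cap-validated digest, or an independent method such as NMR, supports it.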